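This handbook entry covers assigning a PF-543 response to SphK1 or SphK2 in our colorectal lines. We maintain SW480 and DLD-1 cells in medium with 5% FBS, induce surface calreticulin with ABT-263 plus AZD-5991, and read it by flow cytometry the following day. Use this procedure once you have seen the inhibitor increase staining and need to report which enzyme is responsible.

1. Rinse cells 24 hours after plating and treat in 5% delipidated FBS, because ordinary serum provides sphingosine-1-phosphate (S1P) that may hide SphK1 inhibition.
2. Titrate PF-543 with submaximal mimetics, leaving room for enhancement.
3. Divide each combination signal by the mimetics-only signal in the same medium. Enhancement at 100 nM, which spares SphK2, supports SphK1 inhibition being sufficient there.
4. Run ordinary FBS for comparison, but never assign SphK2 from a micromolar requirement in those wells.
5. Check that adding albumin-bound S1P suppresses the nanomolar effect, because masking remains unproven.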